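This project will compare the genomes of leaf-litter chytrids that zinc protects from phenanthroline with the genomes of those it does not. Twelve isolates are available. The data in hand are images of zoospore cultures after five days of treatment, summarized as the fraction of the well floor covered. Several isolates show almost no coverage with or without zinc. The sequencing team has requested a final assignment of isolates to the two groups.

Assignments will wait until each isolate has been measured after recovery in plain medium. Zinc can preserve living zoospores that remain unable to grow, and their coverage resembles that of dead ones. Using the present images alone could put protected isolates in the wrong group and undermine the genome comparison.

**Cultures.** We will repeat the assay with at least three independent harvests per isolate and duplicate solvent, metal, chelator and combined wells. Phenanthroline will be tested at 4, 20 and 100 µM. ZnCl₂ will be present from the outset at 100 µM, or less if inhibitory alone. Parallel treatments with 20 mM MgCl₂ or CaCl₂ will address specificity.

**Measurements.** After imaging on day 5, we will exchange the liquid throughout each 24-well plate for 1 mL per well of unsupplemented medium. Chelator-only wells will undergo exactly the same exchange. Unattached spores will be returned after gentle centrifugation, and retention will be checked by imaging. Final images will follow on day 9, or later for slow isolates, at the same settings. Gains must represent sporangia rather than precipitate.

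**Estimation.** On each date, protection equals combined area fraction minus chelator-only area fraction. Each isolate's beta mixed model will include metal, chelator, time and all interactions, with random effects for wells nested in harvests. Contrasts will receive a Holm correction.

**Assignment.** An advantage on either date will count as protection, recorded as growth support if present on day 5 and as preserved recovery if seen only afterward. Isolates with equal regrowth will be retested with more chelator. Those with no regrowth will be retested with a milder or shorter exposure before assignment.

**Limits.** Delayed protection is not established across species, so doses and timing are provisional. The groups will not be taken to reflect metalloprotease differences, because other metals may protect and zinc may merely sequester the chelator.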